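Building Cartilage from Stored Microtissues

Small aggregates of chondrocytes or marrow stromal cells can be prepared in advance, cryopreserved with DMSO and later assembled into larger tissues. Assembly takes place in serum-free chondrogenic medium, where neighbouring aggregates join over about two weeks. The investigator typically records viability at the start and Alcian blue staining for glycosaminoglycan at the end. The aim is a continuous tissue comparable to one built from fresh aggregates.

The customary practice is to dilute thawed material directly into culture medium, but here this can kill the very cells that must form the joints. DMSO and protein disappear together, and the fall in oncotic pressure is thought to injure the surface. Suspensions can shed dead cells, whereas cartilage matrix apparently retains them. Pale seams and reduced glycosaminoglycan can therefore persist despite fairly high overall viability.

The remedy is to withdraw DMSO first and protein afterwards. A 1 mL vial is thawed at 37 °C and its contents are washed in 10 mL of DMSO-free medium with 90% serum. The aggregates spend five minutes in 50% serum and five in 10%, and are finally washed and resuspended without serum. All solutions are warm. Fusion is best with young aggregates at 2% oxygen.

Since the evidence is limited, each laboratory should compare this procedure with direct dilution and unfrozen controls of matching donor, age and oxygen. Confocal live/dead imaging, including an ethanol-killed sample, locates the damage, and fourteen-day sections reveal its effect on interfaces and stained area.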